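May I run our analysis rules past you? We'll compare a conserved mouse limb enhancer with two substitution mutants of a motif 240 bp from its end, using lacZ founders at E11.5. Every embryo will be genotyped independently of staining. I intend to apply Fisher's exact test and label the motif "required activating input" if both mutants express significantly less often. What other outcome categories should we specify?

Independent genotyping removes the usual fear of confusing silent embryos with nontransgenic ones. Your label, though, makes a claim about doing without something, while your data concern keeping it in altered form. Those can differ whenever an altered part interferes with its partners.

Both mutants could be silent, possibly through a disrupted protein complex, even though the enhancer would work with that region gone. Your rule would then declare a requirement, with an excellent P value.

Add two nested truncations past the motif, record pattern and strength as well as frequency, and classify the constructs jointly. When substitutions and truncations both reduce expression, enter "activating input supported". When only truncations do, other removed sequence probably contributes. When neither does, check for redundancy.

Silent substitutions with active truncations should be entered as "remainder can work, cause unresolved". Specify that this triggers 50–80 bp inversions around the site, with and without the mutation. Count rescue as support for disruption only if the unmutated inversion works. Allow no verdict of "no activating input", especially after failed rescue, until neighboring sites have been mutated alone and with the original substitution. Increased or restored staining there belongs under "possible activator–repressor pair".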